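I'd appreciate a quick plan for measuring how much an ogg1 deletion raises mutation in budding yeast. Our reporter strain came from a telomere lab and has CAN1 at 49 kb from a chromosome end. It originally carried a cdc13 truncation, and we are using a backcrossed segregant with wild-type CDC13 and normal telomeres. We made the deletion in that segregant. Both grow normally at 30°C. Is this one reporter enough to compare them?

The usual approach is a fluctuation assay at one locus, which can mislead in capping mutants: despite normal growth, rare cells expose mutable single-stranded DNA 70 kb or more inward. Your segregant has wild-type CDC13 and normal telomeres, so that concern does not apply, and one reporter is enough.

Grow at least twelve independent cultures per strain, then plate for canavanine resistance and viability. Solve μ = f/ln(Nμ) for the rate, using mutant frequency f and final cell number N. Compare the medians with 95% confidence intervals.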